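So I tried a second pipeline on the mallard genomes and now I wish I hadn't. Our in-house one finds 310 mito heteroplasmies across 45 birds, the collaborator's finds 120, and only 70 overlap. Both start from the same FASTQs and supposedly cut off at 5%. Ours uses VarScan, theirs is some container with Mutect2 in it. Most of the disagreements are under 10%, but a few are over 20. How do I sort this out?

My best bet is different handling of nuclear mitochondrial copies (NUMTs), plus calls straddling 5%. Confirm that both pipelines use the same mitochondrial reference, split and normalise the VCFs with bcftools norm, then run both callers on both sets of BAMs for three birds.

- If differences follow the BAM, suspect NUMTs or duplicate handling. Align to the combined nuclear and mitochondrial genome and mark duplicates.
- If they follow the caller, match base and mapping quality cutoffs (20 and 30), use Mutect2's mitochondrial mode, and inspect its rejected calls. Rerunning at 2% exposes threshold effects.

A reference from a distant maternal lineage can also inflate counts, though mallard lineages may be too close to matter. If the extra calls concentrate in birds farthest from the reference, remap those to their own consensus and recount.

View the disagreements above 20% in IGV, looking for homopolymers, reference ends or linked mismatches. Variants recurring across unrelated birds are especially suspect. Settle any important leftovers by sequencing long-range PCR products.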